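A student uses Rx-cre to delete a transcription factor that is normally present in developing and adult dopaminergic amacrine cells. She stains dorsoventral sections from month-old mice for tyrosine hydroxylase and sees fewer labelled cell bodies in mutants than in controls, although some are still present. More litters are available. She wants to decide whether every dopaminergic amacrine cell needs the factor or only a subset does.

**Question 1. Why can her sections not settle this?**

Rx-cre can give full deletion nasally and mosaic deletion in other regions, including those she sectioned. Cell-autonomous loss appears at roughly its true size multiplied by the recombined fraction. Cells that kept the gene could therefore resemble a subset that does not need it.

**Question 2. How should she sample the next litter?**

She should mark the eyes in place, record left and right, and prepare oriented wholemounts. Staining for the factor will locate complete deletion, a necessary check because the nasal bias is not established across colonies. As dopaminergic cells are sparse, she should count them all, quadrant by quadrant, and confirm any loss with an independent marker. If her map agrees, nasal mutant versus nasal control retina is the main comparison, reported separately. Any sections should run nasotemporally.

**Question 3. What distinguishes the two explanations directly?**

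She should double-label for tyrosine hydroxylase and the factor. Remaining cells that express the factor escaped deletion. Any that lack it demonstrate that this type can persist in its absence.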